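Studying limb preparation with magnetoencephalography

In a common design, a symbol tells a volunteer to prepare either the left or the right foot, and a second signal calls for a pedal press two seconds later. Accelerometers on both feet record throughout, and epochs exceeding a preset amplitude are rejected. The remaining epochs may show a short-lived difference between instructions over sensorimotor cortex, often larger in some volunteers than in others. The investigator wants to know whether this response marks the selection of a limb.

Test whether the accelerometer signals in each volunteer's retained epochs predict which foot was cued. Amplitude rejection removes large movements but passes small, consistent ones, whose motor commands and sensory consequences can imitate a selection response. Averaging more epochs does not remove them, because they follow the instruction.

Baseline both feet's traces before the symbol. Apply linear discriminant analysis across the cue and waiting intervals, score it on held-out epochs, and compare the score with a distribution from permuted labels. Keep volunteers separate, since one may tense the cued foot while another braces with the opposite foot. Examine each foot's time course alongside the cortical response.

Next, establish whether the response occurs in volunteers whose motion is uninformative, and base conclusions about selection on them. Where motion predicts the cue, describe the response as possibly movement-related, since the association does not establish its cause. Accelerometers can miss isometric contraction, so excluding it requires electromyography. If the continuous traces were not kept, state that small movements remain unexcluded.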